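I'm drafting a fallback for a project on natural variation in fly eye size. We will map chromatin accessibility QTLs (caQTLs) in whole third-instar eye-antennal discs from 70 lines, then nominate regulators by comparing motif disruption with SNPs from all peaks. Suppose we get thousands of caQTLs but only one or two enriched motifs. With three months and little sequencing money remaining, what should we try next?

Your test asks for one verdict from a collection of unlike cells. A strong effect in one component can nearly vanish from a summary of them all. Microbiologists following cultures by heat output have a related difficulty: an additive may barely alter the initial growth rate, while resolving the curve into phases and separate parameters exposes large changes.

Your components are the disc's cell types. A factor used only in eye progenitors influences a small share of peaks, and the remainder supply irrelevant caQTLs and motif matches that do nothing. A sparse result therefore wouldn't show that few regulators are involved, and tighter matching on GC content wouldn't address the problem.

I would reanalyse the same caQTLs one cell type at a time. Get an existing single-cell ATAC atlas of third-instar discs, from any suitable strain, and derive accessible region sets. In each, compare the caQTLs with tested, non-associated SNPs confined to the same regions. Use Fisher's exact test, correcting for every motif and set examined. This cannot recover caQTLs missed in bulk, and new hits will probably have modest significance. Check each by asking whether the affected regions open preferentially in cells expressing the candidate factor.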